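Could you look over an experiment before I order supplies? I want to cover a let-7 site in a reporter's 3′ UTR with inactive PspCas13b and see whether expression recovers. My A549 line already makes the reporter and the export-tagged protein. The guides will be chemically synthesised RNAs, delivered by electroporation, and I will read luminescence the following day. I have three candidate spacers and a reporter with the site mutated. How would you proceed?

Most people would simply deliver the guides and compare luminescence, and that is right here. Cytoplasmic blocking suffers when guides are transcribed from U6 and remain largely in the nucleus, which is when you would switch to a U1 cassette for capping and export. Your synthetic RNAs enter the cytoplasm directly, so there is no promoter to replace. Validate the spacers with active Cas13b, then electroporate them into your line alongside a non-targeting guide at the same dose. Normalise luminescence to viable cell number. Real protection should raise the intact reporter's signal without raising the mutant's.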